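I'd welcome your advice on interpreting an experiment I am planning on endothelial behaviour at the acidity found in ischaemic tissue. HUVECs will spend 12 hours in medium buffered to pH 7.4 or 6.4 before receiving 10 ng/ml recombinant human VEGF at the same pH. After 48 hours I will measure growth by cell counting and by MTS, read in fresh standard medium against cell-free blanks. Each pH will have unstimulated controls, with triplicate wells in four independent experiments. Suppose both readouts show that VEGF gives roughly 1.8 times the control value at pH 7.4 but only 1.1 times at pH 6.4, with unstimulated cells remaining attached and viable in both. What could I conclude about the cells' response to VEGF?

The first thing to weigh is whether VEGF could run short in the acidic wells. At 10 ng/ml you have roughly 0.25 nM dimer, around or above the concentration needed for a near-maximal growth response. Assuming 5,000 cells in 100 μl, that is about three million molecules per cell, against perhaps tens of thousands of receptors. Uptake over 48 hours will consume some, but the growing cells at pH 7.4 should use at least as much. VEGF is also a stable, disulphide-linked protein that should tolerate pH 6.4. Acidity may alter its binding to matrix and receptors, but that is part of the biology you are testing.

Next is whether the pH holds. At a rough few tenths of a picomole of lactate per cell per hour, those cells would add around 1 mM acid over the experiment. That is small against typical buffer concentrations of 20–25 mM, although buffering is usually weaker at 6.4. Provided the bicarbonate matches your incubator's CO2, drift should be far smaller than the one-unit separation.

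Finally, acidity could depress MTS reduction independently of cell number. Reading in fresh standard medium removes the direct chemical effect, and comparing each group with its own pH control largely cancels lingering metabolic effects. Cell counts that agree settle the matter. Attached, viable controls also argue against wholesale cell loss hiding a response.

You could conclude that sustained exposure to pH 6.4 strongly blunts the HUVEC growth response to this dose of VEGF, from about an 80% gain over control to about 10%. That describes net cell number, which combines division and survival. It would not establish whether acidity impairs VEGF signalling specifically or restrains the cell cycle generally. If you want that distinction next, compare another mitogen such as FGF2 and measure VEGFR2 abundance and phosphorylation shortly after stimulation.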